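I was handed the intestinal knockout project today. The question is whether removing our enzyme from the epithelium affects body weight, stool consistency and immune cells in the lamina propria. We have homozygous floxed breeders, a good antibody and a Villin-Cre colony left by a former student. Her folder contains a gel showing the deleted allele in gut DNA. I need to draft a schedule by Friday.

Her gel tells me that some cells recombined, but a patchy gut would give the same band. That matters because all my readouts lie beyond the mutant cell. Crypts that keep the gene will go on supplying normal epithelium, which could cover for the rest and hand me a false negative.

Lsd1 is the warning here. Under the constitutive Robine driver, Tg(Vil1-cre)20Syr, about a tenth to two fifths of the lining keeps the protein and the animals seem fine. Under JAX 021504, loss is complete, and they grow poorly and get diarrhea. Compensation is unproven, strain differences could contribute, and other labs' findings are mixed, so I have to test my own allele.

1. I will trace our driver's stock number, and order 021504 if ours is the Robine line.
2. I will mate the driver to fl/fl, then mate Cre-positive fl/+ pups to fl/fl. A quarter should be knockouts and a quarter Cre-negative fl/fl controls.
3. Before scaling up, I will stain Swiss rolls of duodenum, jejunum, ileum and colon from several knockouts for our enzyme. Stromal signal will tell me the stain worked.
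4. I will calculate positive crypts over crypts scored for every segment of every mouse. With no established safe level, I need nearly zero. Recurring patches mean a new driver.
5. I will begin weighing by day 14, to catch any lag as pups move to solid food.
6. I will repeat the crypt counts at the endpoint. Healthy mice with patches would show only that partial loss is tolerated.

For a cross-check, I can give Villin-CreERT2 adults and their controls 2 mg of tamoxifen by gavage daily for five days, then allow at least four weeks for old Paneth cells to disappear. That driver needs separate validation, and adult deletion cannot stand in for lifelong loss.

Friday's schedule will make cohort breeding conditional on step 4.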